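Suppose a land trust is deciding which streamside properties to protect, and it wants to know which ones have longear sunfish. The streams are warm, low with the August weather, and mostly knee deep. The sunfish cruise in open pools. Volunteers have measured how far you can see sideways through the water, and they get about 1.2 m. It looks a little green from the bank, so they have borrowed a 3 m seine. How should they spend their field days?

Send them in with masks and snorkels. Even near one meter of visibility, looking can beat a small seine, and for chub, dace and bass it often gives two to three times the detections. You might think green water favors the net, but seine detection also falls as clarity drops. Meanwhile, added depth, up to about 0.4 m, helps only the snorkeler. So have them creep upstream through each reach on at least two dates. Sunfish are an extrapolation, mind you, so check at some reaches by snorkeling first and seining afterward.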